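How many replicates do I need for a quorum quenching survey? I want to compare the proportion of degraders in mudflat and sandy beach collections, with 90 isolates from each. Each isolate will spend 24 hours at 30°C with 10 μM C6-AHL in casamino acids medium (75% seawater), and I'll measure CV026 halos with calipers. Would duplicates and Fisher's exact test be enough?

Before counting replicates, look at what earns a positive score: a signal goes missing from a mixture that contains much more than your organism. Replication deals with scatter. It cannot deal with a background that removes the signal every time.

Your background is the growth medium. Seawater-based casamino acids and R2A media can erase the purple response to 10 μM C6-AHL even when uninoculated. You could get 100% degraders at both sites, with perfect agreement between duplicates, and miss a real ecological difference. Nobody has pinned down why it happens, so don't rely on just buffering the medium.

Budget a day for growth in your medium and another for incubation in phosphate-buffered saline (PBS). Pellet 0.5 mL of culture, wash once, and shake the cells in 0.5 mL of PBS with 10 μM C6-AHL at 30°C. Two independent cultures per isolate are a reasonable first pass, and Fisher's test suits the confirmed hits, counting each isolate once. Put both sites in every batch, and admit a batch to the analysis only if AHL incubated in cell-free PBS still gives a clear purple halo.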